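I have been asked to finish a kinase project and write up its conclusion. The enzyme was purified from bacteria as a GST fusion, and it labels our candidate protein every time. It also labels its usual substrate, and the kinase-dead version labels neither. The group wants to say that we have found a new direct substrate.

Those controls would look identical if only the fusion preparation could label the candidate, since the dead mutant loses tag-enabled activity too. I will cleave half the batch, remove GST and protease, mock-treat the rest, and check both on a gel. Then I will assay both substrates side by side, at equal enzyme molarity in the linear range. Similar background-corrected ratios of candidate to usual substrate would support our claim in vitro. Losing only the candidate signal would tie it to the tagged preparation. Meanwhile, I can credit only the fusion.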